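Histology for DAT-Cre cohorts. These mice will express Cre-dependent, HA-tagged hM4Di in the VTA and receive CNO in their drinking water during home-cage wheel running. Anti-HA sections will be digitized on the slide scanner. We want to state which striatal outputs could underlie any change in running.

1. Prepare several unfused-reporter mice with matching vector parameters, injections and timing. In TH-Cre mice, hM4Di-mCherry can label less striatum than mCherry, although this is not established for HA.
2. Stain and scan both groups together, so that signals are comparable.
3. Compare striatal label against VTA and nigral cell counts. If populations differ, co-express a distinguishable filler with the receptor, since different cells may project differently.
4. With matching populations, keep the HA map if the axons agree. If the reporter reaches further, include that territory as potentially affected, because ingested CNO reaches cell bodies.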